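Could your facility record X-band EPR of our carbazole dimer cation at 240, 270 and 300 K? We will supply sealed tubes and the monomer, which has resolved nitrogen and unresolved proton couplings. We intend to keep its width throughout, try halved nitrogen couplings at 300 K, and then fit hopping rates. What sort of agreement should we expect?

Your analysis locks one ingredient while another floats, so any fault in the first can be absorbed by the second. Molecular energy models do this when single-atom energies are set from a training average. The fitted interactions distort, probably for want of a deep binding well, while routine tests look fine.

Your locked width includes proton splittings that hopping averages. Judging from porphyrins, I suspect that the 300 K trial could look good while the exchange fits are poor or give excessive rates. The apparent success would probably be proton narrowing cancelling hopping broadening.

Please don't read it as evidence of negligible protons or fast-limit exchange. Let us add frozen-solution proton ENDOR of both compounds. If they match, put the largest isotropic couplings into your exchange model. Refit the monomer's residual width at all three temperatures with negligible exchange, then fix it and fit the dimer's rate. Running the fit with and without protons should reveal how much they matter for carbazole.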